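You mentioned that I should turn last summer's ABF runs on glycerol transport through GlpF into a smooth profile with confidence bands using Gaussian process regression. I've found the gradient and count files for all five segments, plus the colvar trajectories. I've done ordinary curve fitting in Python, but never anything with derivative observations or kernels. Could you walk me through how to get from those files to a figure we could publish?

The GP treats your gradients as noisy slopes of an unknown curve, and the kernel sets how smooth that curve is.

1. Load the .grad and .count files with np.loadtxt and drop barely sampled bins. Colvars already stores dA/dz, so keep the sign. If restarts accumulated earlier data, use only the last file.
2. Estimate each bin's variance as force variance × statistical inefficiency / count, using the trajectories if they include total forces. Otherwise use gradient histories or independent runs. Raw counts alone give overconfident bands.
3. Start with k = s² exp(−r²/2l²), where r = z − z′, l = 2 Å and s = 3 kcal/mol.
4. Build the slope covariance K = k(1/l² − r²/l⁴), adding your variances plus a shared unknown variance σ² to its diagonal. Build C = kr/l², with z on the plotting grid and z′ at the data.
5. Fit s, l and σ by maximizing the marginal likelihood with scipy, keeping l above the bin width. The σ term covers what the kernel can't describe, which could otherwise shrink l and make the profile jagged. If it fits near zero, your variances were enough.
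6. For gradients g, the profile is CK⁻¹g and its covariance is k(grid, grid) − CK⁻¹Cᵀ.
7. Draw 2,000 curves, zero each in bulk water, and plot the mean with the 2.5th and 97.5th percentiles.

Before publishing, overlay the plain integrated gradient and check that overlapping segments agree. Use the trajectories to confirm repeated crossings, since the band can't reveal unsampled glycerol orientations.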